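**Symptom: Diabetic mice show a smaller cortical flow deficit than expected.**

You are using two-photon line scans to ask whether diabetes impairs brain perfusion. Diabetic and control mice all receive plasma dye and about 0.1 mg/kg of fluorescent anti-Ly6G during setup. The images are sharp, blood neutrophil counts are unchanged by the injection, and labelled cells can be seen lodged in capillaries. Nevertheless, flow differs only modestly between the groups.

**Possible cause:** The label may be relieving the obstruction. In amyloid mice, this dose can increase flow without depleting neutrophils, probably by reducing adhesion. Healthy controls have little obstruction to relieve, so matched dosing does not protect the comparison. Cells that remain lodged do not rule out the release of others. Reports are mixed even for amyloid models, and the extension to diabetes needs testing in your animals.

**Check:**

1. Record baseline flow in age-matched diabetic and control mice that have never had the antibody.
2. Give your normal dose to some of each group, and vehicle or isotype to the rest.
3. Follow the same vessels through your normal imaging period.
4. Test the disease-by-treatment interaction. A larger antibody-evoked rise in diabetic mice indicates masking.

**Remedy:** Take the deficit from pre-injection flow, count stalls as motionless shadows in the plasma, and add antibody last to identify cells. Until you have calibrated, describe existing results as post-antibody values that may understate the deficit. Do not import a correction from amyloid work.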